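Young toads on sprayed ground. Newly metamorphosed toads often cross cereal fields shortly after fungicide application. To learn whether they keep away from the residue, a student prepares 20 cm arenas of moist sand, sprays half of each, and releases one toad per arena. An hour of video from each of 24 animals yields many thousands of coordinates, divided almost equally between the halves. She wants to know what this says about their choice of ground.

Those coordinates, however numerous, describe a single hour. During that time some toads remain where they were released, while others explore. A preference expressed through resting sites may appear much later. An early even split is therefore compatible with strong avoidance over a day, well outside the early confidence interval.

The student should regard her result as inconclusive and record for about 24 hours, with infrared illumination after dark. One position every 15 to 60 minutes gives nearly the same mean as continuous tracking, though weak effects become harder to detect. Effort is best saved by scoring fewer frames across the whole day.

After excluding a central strip 2.5 cm wide, she calculates each animal's occupancy as 100 × treated time / (treated time + clean time). A Wilcoxon signed-rank test compares these values with 50%.

Support for this schedule comes from one species on sprayed sand. She should therefore confirm visits to both halves, graph hourly and cumulative occupancy, and prolong the test if drift persists. Even clear avoidance would not demonstrate protection in a cereal field.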